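A modeller would naturally assume that filtering real and simulated data identically makes them comparable. Yet the torus traced by the brain's grid cells emerges best from recordings when highly active moments are kept, and from non-oscillating simulations when moments are drawn randomly. Strong activity probably means reliable signal only in the recordings.

A microbiologist might likewise give every strain the same dose of indole, which shields *Pseudomonas* from an antibiotic. But mutations can move the protective dose, possibly by rebalancing defence and stress, so a dispensable gene looks necessary.

Both mistake a poorly matched condition for a missing ability.

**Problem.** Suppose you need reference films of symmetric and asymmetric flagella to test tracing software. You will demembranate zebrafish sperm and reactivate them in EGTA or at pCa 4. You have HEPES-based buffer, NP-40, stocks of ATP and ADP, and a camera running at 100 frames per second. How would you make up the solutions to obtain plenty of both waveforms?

**Approach.** One formulation must serve two conditions. If their working ranges differ, tuning it in one can push the other out of range.

| | Fixed choice | Suited | Underrated |
|---|---|---|---|
| Grid cells | Random sampling | Simulation | Recording |
| Bacteria | Indole dose | Wild type | Mutant |
| Sperm | High ATP | EGTA sample | Calcium sample |

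Tuning for vigorous controls could therefore cost you every asymmetric film. Unlike the modeller, though, you can find a single setting that serves both.

**What you need to know.** Raising ATP makes zebrafish flagella beat faster, but fewer start, particularly at pCa 4, where 150–200 µM can prevent beating altogether. The mechanism is unknown.

**Method.** Fix ADP at 50 µM to reduce frequency variation. Try 50 µM ATP, then 100, 150 and 200 µM, in both conditions. Count beating cells separately from measuring their speed, and make all films at the level giving the most steady beaters in calcium.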